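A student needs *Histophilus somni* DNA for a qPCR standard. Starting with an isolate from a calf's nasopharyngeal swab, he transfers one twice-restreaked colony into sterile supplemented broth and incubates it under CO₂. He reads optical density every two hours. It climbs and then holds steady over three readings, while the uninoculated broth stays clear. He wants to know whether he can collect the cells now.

**When can total growth give the wrong harvest time?**

It misleads in mixed cultures, where abundant species mask late growers. From swabs in aerated brain heart infusion with glucose, *H. somni* can peak around 14 hours, after total growth levels off, so species-specific curves are needed.

**Could that be happening here?**

No. The inoculum was one purified colony, so the optical density already follows *H. somni* alone.

**What should he do?**

He should pellet the cells now, extract and quantify the DNA, and prepare his standard dilutions as usual.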